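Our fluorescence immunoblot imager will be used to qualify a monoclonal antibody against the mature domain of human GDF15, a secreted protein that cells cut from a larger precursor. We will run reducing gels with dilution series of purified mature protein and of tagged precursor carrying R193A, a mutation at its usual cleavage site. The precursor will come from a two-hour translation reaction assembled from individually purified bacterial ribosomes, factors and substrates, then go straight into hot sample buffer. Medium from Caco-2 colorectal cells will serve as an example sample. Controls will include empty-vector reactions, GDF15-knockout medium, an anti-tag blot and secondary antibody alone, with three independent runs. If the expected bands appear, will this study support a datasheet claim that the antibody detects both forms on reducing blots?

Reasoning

Could the precursor lane actually contain mature protein, so that the antibody only seems to recognize both forms? That would require cleavage. A translation system built from purified bacterial components has no furin-type convertase and very little protease activity, and hot sample buffer ends the incubation promptly. Whether R193A blocks every possible cut in cells therefore hardly matters here. Size also separates the forms, since reduced mature GDF15 runs near 12 kDa and the precursor near 35 kDa, plus its tag.

Might a band of precursor size be something else? The reaction contains plenty of ribosomal proteins and translation factors, but those are equally present in the empty-vector lane. The anti-tag blot independently locates the product, and secondary antibody alone exposes nonspecific binding or autofluorescence. Incompletely reduced mature dimer would run near 25 kDa, below the precursor, and would carry no tag. For the Caco-2 sample, knockout medium tests whether serum components or other secreted proteins explain the signal.

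Is this precursor a fair stand-in for the natural one? Residue 193 lies just upstream of the mature domain, so the mutation leaves the antibody's target sequence intact. Bacterial machinery will not glycosylate the protein or reliably form its disulfides, but the usual glycosylation is in the propeptide, and reduction and denaturation remove the native fold anyway. Those differences could shift mobility without plausibly creating an epitope.

What if the antibody needs the free amino terminus produced by cleavage? It would then miss the precursor while the anti-tag blot stayed positive, which is an interpretable failure and could not generate the expected bands. The dilution series would similarly reveal weak recognition, and the claim does not promise equal sensitivity.

Yes, I am confident that the expected bands, with clean controls across three runs, would support the statement that the antibody detects mature and precursor GDF15 on reducing blots. The study should go ahead as planned.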